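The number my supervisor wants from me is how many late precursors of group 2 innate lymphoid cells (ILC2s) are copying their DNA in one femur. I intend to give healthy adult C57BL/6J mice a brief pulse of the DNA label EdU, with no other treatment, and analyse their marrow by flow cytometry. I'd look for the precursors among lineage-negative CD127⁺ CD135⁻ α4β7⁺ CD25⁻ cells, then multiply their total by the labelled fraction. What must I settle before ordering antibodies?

Both factors depend on which cells I admit. Late precursors in resting adult C57BL/6J marrow display little α4β7, so demanding it shrinks my total and measures labelling in only a subset. I'll define them as lineage-negative CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺. ST2 replaces CD25, which lets roughly 5% of ST2⁺ ILC2s through.

The shortfall's size is unsettled, so I'll count a few marrows with and without the α4β7 gate, first confirming that uncommitted PD-1⁺ IL17RB⁻ progenitors stain brightly for it. Unless few precursors disappear, I'll calculate both factors without that gate.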